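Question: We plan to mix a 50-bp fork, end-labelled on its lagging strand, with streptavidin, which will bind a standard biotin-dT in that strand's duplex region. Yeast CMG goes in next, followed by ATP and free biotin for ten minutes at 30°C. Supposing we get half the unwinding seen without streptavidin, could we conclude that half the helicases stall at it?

Best answer: No, because your product reports two accomplishments and you are interpreting only one. When an assay imposes an extra condition, fully active molecules or cells can go uncounted. Immunologists meet this when T cells recognise normal cells and release granules, yet make hardly any of the cytokine being measured, probably because that takes a stronger stimulus.

Your extra condition is getting CMG onto the fork. A roadblock already sitting on this substrate can cut unwinding by about half, most likely by interfering with loading. You could therefore get that result even if every loaded helicase passed.

Give CMG two hours at 37°C with bare fork and 0.1 mM ATPγS. Add enough roadblock to saturate, judged by a pilot gel shift, and then add 2.5 mM ATP with excess biotin. Include roadblock-first and roadblock-free tubes. If only the roadblock-first tube is inhibited, the defect lies in loading.

Also switch to traptavidin or a PEG4 spacer, since streptavidin dissociates from standard biotin-dT in duplexes. Test retention with free biotin and no helicase, using the duplex itself, because a single-stranded control holds streptavidin and would falsely reassure you.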